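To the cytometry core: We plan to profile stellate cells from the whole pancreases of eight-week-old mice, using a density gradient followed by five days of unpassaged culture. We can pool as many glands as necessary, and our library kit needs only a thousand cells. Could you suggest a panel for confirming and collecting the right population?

Reply: Most users worry about yield, but pooling and your low-input kit take care of that.

The harder matter is that the panel will decide what gets called a stellate cell. Markers earn the word "specific" against a short list of alternatives, and may well label something left off it. The mouse line Ucp1-CreERT2, for instance, looks confined to brown fat when likely organs are tested, yet also acts in a small brain structure that is seldom dissected.

Your overlooked structure is the mesothelium wrapping the pancreas. Its cells can follow stellate cells through the gradient, so a conventional panel would flatter your purity and put their transcripts in your profile.

Sparse evidence puts mesothelium as high as roughly a third of preparations that pass retinoid, lipid-droplet, FABP4, EPCAM and CD45 checks. Bring a day-five aliquot to stain for GPM6A on mesothelium and SCA1 on stellate-type fibroblasts. We will collect retinoid-positive, F4/80-negative, SCA1-positive cells, excluding CD31 and CD45 because endothelium and some leukocytes carry SCA1. Before making libraries, compare sorted and unsorted cells by qPCR. Msln and Upk1b should fall steeply, with Dpt retained.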